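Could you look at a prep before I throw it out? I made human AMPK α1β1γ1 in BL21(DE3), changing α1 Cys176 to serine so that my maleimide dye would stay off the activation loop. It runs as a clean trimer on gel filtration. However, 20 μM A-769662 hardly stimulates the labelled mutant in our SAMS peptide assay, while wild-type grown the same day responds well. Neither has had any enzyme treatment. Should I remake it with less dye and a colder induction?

Keep the prep, and assay it with A-769662 and AMP together. Strong synergy would show that the enzyme works.

Your result is expected even without dye. In E. coli, wild-type autophosphorylates β1-Ser108 on around half or more of its molecules, and this phosphate stabilises the drug pocket. C176S comes out without it, so gentler labelling is unlikely to help.

Next, blot equal loads of wild-type and of labelled and unlabelled mutant for pSer108, pThr172, total α1 and total β1. Add CaMKK2-treated wild-type as a positive control. The untreated samples should all lack pThr172, and only wild-type should show pSer108. This behaviour is not widely replicated, so the blot is worth doing.

Before comparing drug responses again, incubate all three with CaMKK2 and MgATP until both sites stop rising. Check occupancy by mass spectrometry if you can, because the mutation may affect pThr172 antibody binding. The mutant should now respond to A-769662 and AMP individually. Suspect the dye if labelled mutant still lags behind equally phosphorylated unlabelled mutant.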